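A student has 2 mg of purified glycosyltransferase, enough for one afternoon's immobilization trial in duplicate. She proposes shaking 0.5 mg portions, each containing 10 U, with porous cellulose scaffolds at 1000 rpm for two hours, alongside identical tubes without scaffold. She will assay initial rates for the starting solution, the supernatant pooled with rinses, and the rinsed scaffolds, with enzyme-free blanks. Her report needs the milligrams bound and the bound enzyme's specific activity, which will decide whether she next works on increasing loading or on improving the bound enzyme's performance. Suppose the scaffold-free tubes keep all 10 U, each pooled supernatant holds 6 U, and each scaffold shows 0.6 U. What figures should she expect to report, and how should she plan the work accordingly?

My first pass is simple arithmetic. The enzyme starts at 20 U/mg, and 4 U disappear from solution, suggesting 0.2 mg bound. With 0.6 U on the scaffold, that gives 3 U/mg, or 15 percent of the original specific activity, and points toward improving performance.

But she has measured only activity, and I have just converted missing activity into bound mass. Could the same numbers appear with hardly any binding? If only 0.03 mg bound and stayed fully active, it would show 0.6 U. If another 0.17 mg were inactivated but remained in the liquid, the supernatant would still hold 6 U. Every reading would match, yet loading would be the problem.

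Do the scaffold-free tubes exclude this? They clear time, tube walls and shaking alone. However, a porous solid tossed about at 1000 rpm adds collisions, rubbing and bubbles, and offers a surface where protein can unfold and then detach. Those tubes experience none of that. I cannot say that such damage occurs here, but it is a credible risk. Loss into the rinses is already counted by pooling, and the blanks cover background signal from cellulose, so I can drop those explanations.

What separates the two readings is protein mass. The pooled liquid should contain about 0.30 mg if the simple calculation holds, and about 0.47 mg at the other extreme. A sensitive protein assay should resolve that using samples she already has, which matters because her four tubes consume all 2 mg. She should sample the pool well mixed and unspun, so that suspended aggregates are not counted as bound, and read it against the starting solution and enzyme-free scaffold washings.

I am sure the activities alone cannot choose her next project, and I would not report 0.2 mg and 3 U/mg as measurements. She should run the trial with that protein assay added, calculate bound mass by difference, and divide 0.6 U by it. A result near 0.2 mg sends her toward performance, while barely detectable binding sends her toward loading.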